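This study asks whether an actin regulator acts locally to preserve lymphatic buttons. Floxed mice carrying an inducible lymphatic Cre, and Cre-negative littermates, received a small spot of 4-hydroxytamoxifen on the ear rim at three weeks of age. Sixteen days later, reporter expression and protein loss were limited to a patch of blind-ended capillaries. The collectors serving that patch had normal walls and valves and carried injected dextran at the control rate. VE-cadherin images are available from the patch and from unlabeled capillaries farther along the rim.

A hurried analysis would count every break in VE-cadherin as damage and every junction as a replicate, overstating both the defect and its certainty. Buttons are normally discontinuous, and the independent unit is the mouse. We will therefore use a conventional paired comparison of button geometry inside and outside the patch.

Unlabeled capillaries make a poor reference when they discharge into severely disrupted collectors, since their buttons can lose order without any gene deletion of their own. The same dependence can make a secondary defect look local. In these ears, deletion stops short of the collectors, which are intact and conduct dextran normally. The paired design can go ahead.

1. We will outline each patch from the reporter and protein staining. Reference fields will lie clear of its border, at the same distance from the ear edge.

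2. Vessels will qualify as capillaries by their blind ends and network position, supported by LYVE1. Equivalent sites will be sampled in the treated Cre-negative littermates.

3. A scorer who sees only coded VE-cadherin images will record button length, the distance between buttons and their orientation relative to the cell outline. Littermate images will supply the normal ranges.

4. For each measure and mouse, we will subtract the reference mean from the patch mean. This difference is the main outcome, because it removes variation in staining and between animals.

5. We will compare these differences between genotypes and report confidence intervals. This accounts for any effect of the solvent or drug at the application site.

A change specific to the deleted patch will be reported as a local requirement for the regulator in juvenile ear capillaries. If no change is detected, we will state how large an effect the intervals still allow. Neither outcome calls for a collector-specific deletion or a time course of collector injury.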